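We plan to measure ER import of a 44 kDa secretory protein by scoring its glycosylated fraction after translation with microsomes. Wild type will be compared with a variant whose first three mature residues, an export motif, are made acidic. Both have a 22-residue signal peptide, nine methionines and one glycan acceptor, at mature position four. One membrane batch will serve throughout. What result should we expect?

Microsomes vary in activity, but the shared batch removes that worry. More important, the alteration borders a second working site. Neighbouring functions often depend on the same residues, so a change aimed at one can disable both. For example, removing phosphorylation sites can weaken binding at an intact motif nearby, probably because the partner also grips flanking residues, and phosphorylation gets undue credit.

Here the neighbour is the glycosylation sequon that reports import. If it fails, we will underestimate import and wrongly decide that the motif helps the protein enter the ER.

Acidic residues between a cleavage site and a nearby intact sequon can prevent glycosylation despite normal cleavage. The variant may therefore run 2–3 kDa below wild type, which can be glycosylated even with its receptor binding alongside. Results differ among proteins, so check. Change the acceptor asparagine to glutamine in both constructs, and compare all four after proteinase K treatment. A protected variant band that matches both glutamine standards and is unmoved by Endo H is imported but unglycosylated. In that case, score import by protease protection.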